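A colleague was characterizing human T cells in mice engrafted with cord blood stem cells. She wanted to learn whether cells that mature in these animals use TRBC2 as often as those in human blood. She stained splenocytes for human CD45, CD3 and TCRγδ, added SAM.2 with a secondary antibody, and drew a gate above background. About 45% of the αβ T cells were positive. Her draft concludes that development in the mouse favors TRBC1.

**Review:** The conclusion assumes that every unstained cell carries TRBC1. Yet SAM.2 can stain TRBC2+ cells so faintly that a population truly above 60% reads in the forties. This does not happen in every laboratory, and the supporting evidence is limited and concerns cells from human donors. She should check her own assay as follows.

1. Put both chains in one panel by adding directly conjugated JOVI.1 for TRBC1. Keep the lineage markers and include a viability dye. Establish that the secondary detects only anti-TRBC2 and that nothing in the cocktail dims JOVI.1.
2. Run blood from several healthy people, gating live, single human CD45+CD3+TCRγδ− lymphocytes.
3. Require two clearly separated populations, with approximately 1–2% of cells positive for both chains and at most about 3% positive for neither. Direct TRBC2 counts should fall within a few points of the TRBC1-negative fraction.
4. If TRBC1 resolves well but many cells carry neither label, try another TRBC2 reagent, such as JX1.1 or KFNM. Choose by separation, since affinity alone does not settle performance.
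5. Apply the validated panel to the spleens. Express TRBC2+ cells as a percentage of all human αβ T cells, and show the double-negative percentage beside it.

The double negatives matter most, because they reveal cells the assay has failed to assign. Removing them and comparing only single positives would still favor TRBC1 if most were dim TRBC2+ cells. A fixed correction factor would also fail, as the shortfall varies by donor.

For healthy controls with two clean TRBC1 peaks, she could fall back on 100 × TRBC1-negative αβ T cells / all αβ T cells, gated at the valley and reported as inferred. I would not rely on that in these spleens, where human T cells may be activated by mouse tissues and lose surface receptor. The claim of skewing should wait for the dual stain.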